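A hasty reader takes a plasmid-backbone PCR band from Bacillus subtilis WB800 as proof of transformation. Yet this strain has old vector DNA in its chromosome, omitted from the usual genotype, so cells that never received a plasmid can give the band.

Sharp ribosomal RNA fragments in drug-treated mammalian cells invite a similar mistake. They look like precise cutting by the cell, but unnoticed Mycoplasma infection can produce them, by an unknown route, even when untreated controls look intact. In both cases, something already in the stock supplies a convincing, repeatable signal.

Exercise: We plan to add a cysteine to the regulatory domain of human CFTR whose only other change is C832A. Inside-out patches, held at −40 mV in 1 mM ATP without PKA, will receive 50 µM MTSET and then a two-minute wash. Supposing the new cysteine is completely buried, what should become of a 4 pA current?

Solution: Answering "nothing" treats the host protein as blank, although anything it contributes will appear in every mutant. Its remaining cysteines resemble the old vector DNA, since the probe cannot tell resident targets from introduced ones. As with the infected cultures, an untreated control reveals nothing.

Analogy cannot give the direction, but MTSET can stimulate C832A itself two- to threefold, probably through those cysteines. The current may therefore reach about 12 pA and stay there after washing, falsely suggesting labeling. Responsive sites give roughly 12- to 21-fold. MTSES, by contrast, can inhibit the parent strongly and irreversibly at 50 µM.

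Because laboratories report mixed results, test this prediction on C832A first. Divide leak-subtracted current after MTSET by that in ATP alone, and credit the new cysteine only if the mutant's ratio is significantly higher.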